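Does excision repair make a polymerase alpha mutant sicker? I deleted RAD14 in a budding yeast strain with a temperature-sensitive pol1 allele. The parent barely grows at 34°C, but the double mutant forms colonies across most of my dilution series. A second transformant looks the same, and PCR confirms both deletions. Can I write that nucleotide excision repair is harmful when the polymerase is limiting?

Best answer: That sentence could blame repair in cells whose polymerase is no longer limiting. Many temperature-sensitive proteins are unstable, and mutagenic alleles can generate suppressors that restore them. Both transformants faced that selection.

Grow wild type, the parent and both spotted transformants at permissive temperature, then shift to 34°C until the parent loses Pol1. Immunoblot with a loading control. If the doubles retain more than the parent, report rescue associated with restored Pol1 and withhold the repair claim. Backcross before blaming a suppressor, since the deletion might affect abundance. Unchanged levels still leave other suppressors possible.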